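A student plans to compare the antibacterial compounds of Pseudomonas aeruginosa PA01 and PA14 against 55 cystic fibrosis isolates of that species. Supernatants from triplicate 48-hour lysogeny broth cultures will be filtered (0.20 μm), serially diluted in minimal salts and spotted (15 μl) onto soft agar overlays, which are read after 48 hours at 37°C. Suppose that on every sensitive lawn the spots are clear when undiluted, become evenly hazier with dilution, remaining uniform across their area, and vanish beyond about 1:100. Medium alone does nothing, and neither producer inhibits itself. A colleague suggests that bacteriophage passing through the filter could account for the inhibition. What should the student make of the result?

A clear spot shows only that the lawn failed to grow, which either phage or an antibacterial compound could cause. Your colleague's suggestion is reasonable, since P. aeruginosa carries prophages and many phage pass a 0.20 μm filter. The lack of self-inhibition does not decide it, because lysogens resist their own phage just as producers resist their own bacteriocins.

The dilution series does distinguish them. A phage multiplies where it lands, so dilution reduces the number of infection centres while each still makes a plaque. If phage were responsible, confluent clearing would break into mottled lysis and then countable plaques. Enough phage to clear an undiluted spot should also generally leave plaques beyond 1:100. Here the spots fade evenly and disappear on every sensitive lawn, as expected of an agent that acts by dose and does not replicate. Phage could kill without multiplying, but that would require high titres and unproductive infection of every sensitive isolate, which is a strained explanation.

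Spent medium might also inhibit through alkalinity or waste products, which fresh medium would not control for. However, 15 μl diffusing into agar is unlikely to do so after dilution approaching a hundredfold, and such general toxicity should affect the producers' own lawns too.

The student should read the result as evidence of non-replicating antibacterial activity in the supernatants and proceed with the comparison, using the reciprocal of the last inhibitory dilution as the titre for each producer and isolate. Pyocins are the likeliest agents, including the R and F types, which resemble phage tails but carry no genome. The assay does not identify which compound is responsible, but the absence of plaques throughout the series is a good answer to the phage objection.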